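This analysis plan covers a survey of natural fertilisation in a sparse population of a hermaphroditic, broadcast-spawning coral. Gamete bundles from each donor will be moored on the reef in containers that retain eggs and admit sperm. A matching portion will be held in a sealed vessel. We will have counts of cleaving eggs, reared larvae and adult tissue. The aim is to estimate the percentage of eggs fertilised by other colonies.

The estimate will be total fertilisation multiplied by the outcrossed share of genotyped larvae. We will obtain that share by SNP paternity assignment, listing each mother among the possible fathers. Control subtraction will not be used, since in a coral capable of selfing, a few percent fertilisation may be wholly selfed even when sealed vessels show none. All vessels will be scored at three and six hours, as the barrier to selfing may weaken with gamete age, although evidence for this delay is limited. Wherever genotyping fails, total fertilisation will be reported only as a ceiling on outcrossing.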